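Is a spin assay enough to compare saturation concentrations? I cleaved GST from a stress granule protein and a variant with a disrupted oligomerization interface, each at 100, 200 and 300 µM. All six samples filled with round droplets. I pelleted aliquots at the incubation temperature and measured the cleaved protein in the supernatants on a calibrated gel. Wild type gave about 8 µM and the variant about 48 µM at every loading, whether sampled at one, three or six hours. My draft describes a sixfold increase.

Your measurements support that statement. Average the supernatant values for each protein, estimate the uncertainty from independent preparations, and divide the variant's value by the wild type's: 48/8 = 6. State the temperature, buffer, sampling times and centrifugation conditions alongside the result.

Same-day measurements do fail in a related situation. After tag removal, a weakly associating prion-like protein may take half a day to produce its first droplets, probably because nucleation is slow. Anyone treating its clear samples as subsaturated would put the threshold too high. That situation calls for sealed incubations of 12 hours or more, with every construct read together.

What settles your case is that both proteins have already separated and leave a constant concentration in solution, regardless of loading or sampling time. A sample still waiting to nucleate would retain everything you put in, and one still separating would show a falling supernatant concentration. You see the behavior expected of two phases at equilibrium, so there is no need to add an overnight incubation.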